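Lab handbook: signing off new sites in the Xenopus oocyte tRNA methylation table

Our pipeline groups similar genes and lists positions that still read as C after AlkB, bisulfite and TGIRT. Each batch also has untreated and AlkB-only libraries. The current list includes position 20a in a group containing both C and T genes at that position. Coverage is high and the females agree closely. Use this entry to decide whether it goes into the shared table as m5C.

The T genes at 20a matter, because acp3U there survives AlkB and often reads as C.

1. Assign reads using other positions, because miscalls at 20a impersonate C genes.
2. From AlkB-only reads, measure the C-encoding share, f, and the U-to-C rate, e. Without bisulfite, C in T-gene reads exposes miscalling.
3. Calculate (1−f)·e, the retention expected without methylation. Simply dividing retention by f would inflate this background.
4. Approve only if retention clearly exceeds it or persists in assigned C-gene reads. Otherwise, record probable uridine misincorporation, since replicates repeat the error.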